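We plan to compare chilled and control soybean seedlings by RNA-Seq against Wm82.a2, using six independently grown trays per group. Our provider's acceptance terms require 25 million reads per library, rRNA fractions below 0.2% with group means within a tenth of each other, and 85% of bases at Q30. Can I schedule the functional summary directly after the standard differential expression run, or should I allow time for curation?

Replication would be most people's concern, but six independent trays per group is a sound design. Going straight from a list to its meaning does assume that the entries aren't all echoing one background difference, which would turn a single change into many apparent findings.

Wm82.a2 allows this because it annotates dozens of ribosomal DNA segments as genes. They can clear the usual filters together and form a quarter to a third of one direction, possibly through uneven rRNA carryover, so they ordinarily need identifying and counting apart.

For that to happen, however, the groups must differ in rRNA content. Your acceptance terms keep it both low and balanced, and a difference of a tenth would move those models only about 1.1-fold, far short of the usual twofold cutoff. Apply that cutoff with adjusted P ≤0.05, keep one entry per locus, and book the functional summary to follow immediately.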